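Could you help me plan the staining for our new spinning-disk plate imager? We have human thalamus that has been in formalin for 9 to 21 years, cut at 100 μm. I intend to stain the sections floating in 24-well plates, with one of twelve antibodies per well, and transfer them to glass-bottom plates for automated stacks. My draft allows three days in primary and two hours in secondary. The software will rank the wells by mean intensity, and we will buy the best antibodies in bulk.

Give weak antibodies further rounds of fresh primary before you rank them. After years of fixation, one incubation can leave a usable antibody faint or confined to the surfaces, so your software would score it as a failure. Replenishment often rescues it without antigen retrieval or clearing. Allow about eleven days.

1. Expose the sections, in phosphate-buffered saline, to ultraviolet light for 18–24 hours. A 30-watt lamp or tissue culture hood will reduce the autofluorescence that masks weak labeling.
2. Permeabilize in 0.3% Triton X-100 for 30 minutes, then add 2% horse serum and block for two hours.
3. Assign adjacent sections to one, two or three rounds of each antibody. Include the 21-year tissue and wells without primary.
4. Shake in primary, diluted in blocking solution, for 72 hours at 4 °C. An ordinary dilution of 1:200–1:250 is a reasonable start.
5. For each further round, remove the solution and add freshly prepared primary for another 72 hours. This step matters most. Expect difficult antibodies to need three rounds in total at your thickness, or two at 50 μm.
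6. Wash and apply secondary for two hours at room temperature. At 100 μm, repeat with fresh secondary, then wash before imaging.
7. Turn off automatic exposure, acquire stacks at identical settings, and plot background-subtracted intensity against depth. A central trough suggests incomplete penetration, while a steady fall away from the objective suggests optical loss.
8. Adopt the fewest rounds that give even labeling and the expected morphology. If three fail, try a different antibody against that target.

The evidence is mainly qualitative and mostly from 50 μm sections, so check each antibody's depth profile before ordering. Sections thicker than yours are untested, and replenishment has not been shown to beat more concentrated primary or one equally long incubation.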